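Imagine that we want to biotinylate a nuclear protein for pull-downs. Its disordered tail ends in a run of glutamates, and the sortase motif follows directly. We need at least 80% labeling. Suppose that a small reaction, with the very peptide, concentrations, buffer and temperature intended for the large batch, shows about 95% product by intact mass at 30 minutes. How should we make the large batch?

That percentage comes from comparing the ligated protein's signal with the total for ligated and unligated protein, so it reports how this particular junction performs. Now, when would we worry? A motif placed directly after villin 4's acidic, disordered end ligates slowly, remaining unfinished at four hours, and a spacer speeds it up. That is why we check acidic tails.

But look at our number. It comes from the real partner under the intended conditions, and it comfortably clears our requirement. We keep the direct fusion and scale up at the same concentrations.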